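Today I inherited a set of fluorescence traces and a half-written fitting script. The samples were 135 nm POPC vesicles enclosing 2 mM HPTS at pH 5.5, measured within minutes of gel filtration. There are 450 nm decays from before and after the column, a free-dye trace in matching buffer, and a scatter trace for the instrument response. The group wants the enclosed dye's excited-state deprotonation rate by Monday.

The most important choice is to leave that rate free in the script. Fixing it at the bulk value of 9 ns⁻¹ could put me out nearly twofold. HPTS is very hydrophilic, but inner-leaflet lipids greatly outnumber the enclosed dye molecules, and membrane interaction probably slows transfer. Estimating the volume of the interfacial shell would miss any dye accumulating there.

I will initialize at 5 ns⁻¹, or 200 ps, permit 2–12 ns⁻¹, and fit the initial drop by reconvolution with the scatter trace. For the recombination tail, I will separately examine I(t)exp(t/τ), taking τ as 5.5 ns.

My answer must come from the post-column sample. Before the column, outside dye dominates, so that trace should resemble free dye. If all three agree, I will look for leakage or poor separation first.

My starting guess rests on little evidence, and varying salt and loading would help test the explanation. On Monday I will present an effective rate for trapped dye and explain that questions about the interface call for a lipid-anchored derivative.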